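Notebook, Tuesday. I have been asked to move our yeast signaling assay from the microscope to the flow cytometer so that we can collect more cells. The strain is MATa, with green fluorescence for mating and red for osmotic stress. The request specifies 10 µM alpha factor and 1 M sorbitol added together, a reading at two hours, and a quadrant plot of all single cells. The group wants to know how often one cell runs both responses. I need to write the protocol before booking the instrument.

I should switch to 0.75 M KCl and put a viability gate ahead of the quadrants. Sorbitol sounds gentle, but with this much pheromone I could lose a third of the cells by two hours, against something like one in twenty with KCl. Dead cells make no more reporter and can glow red. They may pass a singlet gate and fill my red-only quadrant, making the pathways look exclusive. Collecting more events would only make that error more precise.

For the treatment, I need normal-strength synthetic complete medium with 1.5 M KCl, or 1.12 g per 10 mL, plus 20 µM alpha factor. Mixing it equally with log-phase culture gives the final doses.

Before booking, I will pilot four tubes: untreated, pheromone, KCl and both. I will stain aliquots with 0.01% methylene blue before dosing, at two hours and at the end, then count several hundred cells from each under the microscope. Blue divided by total gives the dead fraction. If the KCl combination kills far more than I expect, the single treatments should help me choose which dose to cut. A final 0.5 M KCl is my milder option.

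On the cytometer, I need a dead-cell dye in a channel separate from both reporters, checked against those blue counts. I cannot gate out red events, because real responders are red too. I will gate single cells, then living cells, then draw quadrants, and record the fraction removed as dead. Reporter-free cells given identical treatments will show me the spurious signal.

I also want readings through about three hours, since salt delays mating induction and I might otherwise call slow cells negative. A distinct silent or red-only cluster gets a viability check before any interpretation.

If the group wants sorbitol as a non-ionic control, I will analyze its survivors only. The death mechanism is unknown and my estimates come from one background, so a new strain, dose, salt or dosing order means another pilot.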